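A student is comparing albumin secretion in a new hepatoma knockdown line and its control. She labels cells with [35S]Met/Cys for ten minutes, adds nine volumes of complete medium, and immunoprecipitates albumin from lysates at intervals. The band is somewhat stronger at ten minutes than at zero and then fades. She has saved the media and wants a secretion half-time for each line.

Question 1. What should she check before fitting?

She should immunoprecipitate the media and add secreted to cellular albumin. A sustained rise in the sum means that labeling outlasted dilution, making her reference too low and secretion seem slow. This happens in a few trypanosome lines, but that limited evidence cannot settle what her cells do.

Question 2. If the sum rises, can she simply start from the peak?

That is unreliable, because transport is already under way. She should stop incorporation with cycloheximide premixed into the warm chase medium, chilling the zero sample immediately. A pilot at 0, 5, 10, 20 and 30 minutes, comparing no drug with 10–100 µg/mL final, should identify the lowest dose that flattens the total. Both lines then receive it. A flat drug-free total makes it unnecessary.

Question 3. How does she obtain the half-time?

She fits the cellular fraction from three biological replicates to F(t) = exp(−kt) and reports ln(2)/k with a confidence interval. She also compares later decay with and without inhibitor, since arresting translation might change secretion.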